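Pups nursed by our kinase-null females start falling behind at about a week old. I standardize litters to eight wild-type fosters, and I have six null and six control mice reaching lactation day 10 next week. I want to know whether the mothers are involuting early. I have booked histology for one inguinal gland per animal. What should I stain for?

Taking the inguinal #4 gland alone is standard, but it can give a false negative. Gland pairs can regress independently, and thoracic #3 may be well into involution while #4 in the same mouse has normal markers. Expand your booking to cover both.

Note which teats are in use and any lost pups, then photograph the five pairs before dissecting. Weigh #3 and #4 separately, keeping shrunken glands, and take any other abnormal gland with a matching control. Fix the left glands and freeze the right, splitting each between treatments if the sides differ.

Stain both positions for pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, and count alveoli and nuclei per area. Compare null with control within each position, using mothers as replicates. Call involution wherever alveoli are lost, pSTAT3 and cell death rise, and pSTAT5 falls. Bright casein staining does not prove good milk delivery.

Check any regressed gland against your teat notes, since disuse also causes involution. How often the positions disagree is unknown, so give them equal attention.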